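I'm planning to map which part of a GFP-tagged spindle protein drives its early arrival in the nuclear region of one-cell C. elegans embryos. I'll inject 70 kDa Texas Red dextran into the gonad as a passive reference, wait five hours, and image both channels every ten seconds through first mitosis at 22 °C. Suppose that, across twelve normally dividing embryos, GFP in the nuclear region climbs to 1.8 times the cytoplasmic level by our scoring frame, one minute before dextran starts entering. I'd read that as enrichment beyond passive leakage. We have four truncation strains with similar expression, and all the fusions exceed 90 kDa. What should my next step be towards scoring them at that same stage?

The GFP signal reaches 1.8 times the cytoplasmic level six frames before dextran begins to enter, in twelve embryos that divide normally. Dextran and a folded protein differ in shape as well as mass, so being over 90 kDa does not guarantee slower passage through a loosening envelope. Still, leakage alone should move the signal towards equilibrium. Yolk granules dilute the cytoplasmic signal and could inflate the ratio, but they would not explain such substantial accumulation while dextran remains excluded. Selective early enrichment is a reasonable reading, although it does not separate import from entry followed by binding.

The next issue is whether the same stage can be found in strains that behave differently. A truncation that loses early entry cannot supply its own timing landmark, and aligning on the GFP rise would erase the phenotype. Dextran provides a clock in a separate channel. Because the whole division is recorded, the frame one minute before its entry can be identified afterwards in every embryo.

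The truncations are smaller than the full protein, but all remain large enough that rapid diffusion through intact pores is unlikely. Similar expression makes unequal saturation or background a minor concern. Injection stress, the five-hour wait and temperature will be shared. Dextran loading will vary between mothers, but that should matter little if onset is measured against each embryo's own baseline.

A truncation could conceivably alter envelope permeabilisation and move the clock itself. Nothing given suggests that, and the same movies would reveal a substantial shift, so it does not justify a separate experiment first.

I would go ahead and inject all four strains with the same dextran, imaging them alongside the full-length strain under the existing conditions and aiming for about twelve embryos each. I would align each movie to dextran entry using one fixed threshold and score the nuclear-to-cytoplasmic GFP ratio sixty seconds earlier. My one check would be that the interval from dextran entry to anaphase is similar across strains. I am fairly confident this will compare matching stages and show which regions are needed for early enrichment.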